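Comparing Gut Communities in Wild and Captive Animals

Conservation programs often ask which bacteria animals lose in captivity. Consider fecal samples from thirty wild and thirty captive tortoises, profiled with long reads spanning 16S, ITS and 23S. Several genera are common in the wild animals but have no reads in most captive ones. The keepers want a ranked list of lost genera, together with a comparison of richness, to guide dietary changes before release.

Most analysts would first equalize read depth, score each genus as present or absent, and rank the differences in prevalence. This treats every zero as evidence of rarity. Yet long-amplicon workflows can overlook a genus constituting one tenth or more of a sample while registering it in other animals. Captive tortoises might simply carry poorly recovered strains, which neither equal nor greater depth would reliably reveal.

Build the ranking from an independent measurement. Sequence the same DNA from both groups with short-read 16S primers, including extraction blanks and known positives. Wherever a genus stands clearly above the blanks, count its long-read zero as false. For remaining negatives, use the second assay's validated detection limit. Recalculate richness and composition from these data too, since omissions simplify a community and inflate its remaining members.

Without confirmation, present prevalences as minimums, attach no abundance ceilings, and describe no genus as lost.

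The evidence for severe dropout is narrow, and findings vary between laboratories. Assess your own workflow with a mock community of gut isolates, remembering that success vouches only for the strains included.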